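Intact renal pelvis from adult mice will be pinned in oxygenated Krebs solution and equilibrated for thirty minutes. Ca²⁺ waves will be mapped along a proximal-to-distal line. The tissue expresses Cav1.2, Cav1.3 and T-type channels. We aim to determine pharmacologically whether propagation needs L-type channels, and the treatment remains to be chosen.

Several related proteins feed this readout, and inhibitors often cross such family lines. Aminooxyacetate, aimed at a bacterial sulfide-producing enzyme, can raise sulfide, probably by inhibiting related consumers. Here T-type channels assist waves, so blocking them inadvertently would exaggerate L-type involvement.

At 1 µM, isradipine abolishes detectable waves, perhaps partly that way. Nicardipine spares them, perhaps because Cav1.3 is relatively resistant. Neither can decide the question alone.

1. Allocate three preparations each to nicardipine, isradipine, the selective T-type blocker TTA-A2 and vehicle, as a pilot.
2. Increase concentrations tenfold from 1 nM to 10 µM, allowing ten minutes before each five-minute recording.
3. Compare frequency and propagation, taking submicromolar suppression by both dihydropyridines as support for L-type dependence.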